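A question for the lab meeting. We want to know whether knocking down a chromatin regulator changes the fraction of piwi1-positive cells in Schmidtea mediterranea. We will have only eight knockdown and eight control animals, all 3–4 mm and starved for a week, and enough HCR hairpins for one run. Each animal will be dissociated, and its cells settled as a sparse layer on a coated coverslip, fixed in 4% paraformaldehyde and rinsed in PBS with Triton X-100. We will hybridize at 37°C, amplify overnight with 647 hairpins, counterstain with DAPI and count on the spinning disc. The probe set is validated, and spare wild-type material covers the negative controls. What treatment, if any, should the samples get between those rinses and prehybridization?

By the end of those rinses I will have isolated cells, roughly five to fifteen micrometres across, fixed to glass and already exposed to detergent. The mucus, epidermis and tissue depth that make a whole planarian hard to stain are largely gone, so I need to ask what barrier remains.

The probes and hairpins are short pieces of DNA, which diffuse at around a hundred square micrometres per second in water. Even if fixed cytoplasm and viscous buffer slow them a thousandfold, they should cross a neoblast in minutes. Overnight incubations leave a large margin, provided the membranes are open, and ordinary Triton concentrations should open a single exposed cell within about ten minutes. That leaves little for ethanol or methanol to add.

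Proteinase K might uncover some crosslinked RNA, but it would reach the whole cell almost immediately, including the proteins holding it to the coverslip. Neoblasts have only a thin rim of cytoplasm to lose. Since piwi1 is abundant, a modest gain in accessibility would reclassify few cells, whereas selective detachment or RNA leakage could directly change the fraction I am measuring.

Pigment and autofluorescence seem minor too. There is no pigmented layer above these cells, background is usually low in the far red, and the negative controls will show what remains. Bleaching would add another opportunity for damage, while mucus removal has no obvious target. The knockdown could make positive cells dimmer, but digestion would not distinguish that from their disappearance.

I would give no additional treatment and go straight into prehybridization, keeping the coverslips wet. My one precaution is to make sure the existing rinses total about ten minutes in 0.1% Triton, identically for all sixteen samples. I am quite confident that access will be sufficient, although that is an expectation from the dimensions and chemistry, and I would rather spend the only run on intact cells.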